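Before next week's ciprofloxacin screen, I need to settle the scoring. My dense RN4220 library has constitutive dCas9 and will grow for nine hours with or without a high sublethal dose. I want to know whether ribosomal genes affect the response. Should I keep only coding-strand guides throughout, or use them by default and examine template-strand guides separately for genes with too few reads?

The second option is better. Many strong ribosomal guides will vanish from both flasks, leaving nothing to compare. Mild template-strand guides survive as partial knockdowns and often gain fitness under bactericidal drugs here, so discarding them could hide hits.

Where coding-strand counts are below 10 in both arms, I'll score the template-strand guides against intergenic ones and label them separately. Direction depends on gene and drug, and fewer treated doublings could make slow growers look enriched. I'll check gains by colony counts with and without ciprofloxacin, including a non-targeting control.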